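A disc test tells a hospital whether an antibiotic is likely to work, from the clear zone it leaves in a bacterial lawn. One norfloxacin cutoff serves across staphylococci, yet resistant *Staphylococcus pettenkoferi* can pass, probably because its zones start out so large. Routine controls cannot show that a shared standard fits one member badly.

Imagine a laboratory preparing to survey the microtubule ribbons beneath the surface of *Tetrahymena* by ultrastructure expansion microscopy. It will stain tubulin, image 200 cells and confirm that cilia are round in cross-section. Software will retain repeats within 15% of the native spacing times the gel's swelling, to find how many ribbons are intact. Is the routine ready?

Again one standard covers unlike members, and any that depart from it will be misjudged. The gel factor is the shared cutoff, and round cilia are the reassuring control. Ribbons that expand differently would be counted as damaged.

Whether they do is unknown, but there is a precedent. The surface microtubules of *Trypanosoma brucei* lie about 300 nm apart, apparently sixfold expanded, when gel, cell length and round axonemes suggest about 4.7, probably because composition matters.

Unlike the disc test, this routine may need recentring in either direction. First establish that the microtubules are resolved at all, since tight packing defeats the measurement. If they are, search ten flat patches across 0.8–2 times the predicted period, confirm that the peak represents the stripes, and fit the window to the measured range.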